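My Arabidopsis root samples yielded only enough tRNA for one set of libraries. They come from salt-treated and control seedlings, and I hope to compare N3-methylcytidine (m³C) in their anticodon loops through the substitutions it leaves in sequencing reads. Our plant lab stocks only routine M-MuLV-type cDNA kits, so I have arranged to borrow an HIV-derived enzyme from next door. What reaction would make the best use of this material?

See whether one of those kits is ProtoScript II, because that is my first choice. Its M-MuLV origin suggests stalling, yet it copies past m³C and leaves abundant substitutions. The HIV enzymes' reputations come from general infidelity or m¹A bypass, and neither settles performance here. Give it its own buffer, 1 mM dNTPs and 10 mM DTT, with an hour at 42 °C and then 16 hours at 35 °C. Its advantage may vary with sequence and buffer, so first confirm mutated read-through on an m³C oligo resembling your plant anticodon loop.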